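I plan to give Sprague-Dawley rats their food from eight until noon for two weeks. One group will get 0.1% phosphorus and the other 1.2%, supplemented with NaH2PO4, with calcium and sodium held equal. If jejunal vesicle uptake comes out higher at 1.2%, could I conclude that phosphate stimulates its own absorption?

Your groups differ by an entire compound, and its incidental properties can pass for the one you care about. Delivery particles assayed for a luminescent tag, for example, can give light even when untagged, which a buffer blank never reveals.

Here the hidden contribution is acid, and equal sodium doesn't cancel it. On restricted feeding, acidic high-phosphate diets can raise uptake, whereas pH-matched ones lower it. You could get the direction of adaptation backwards, although acid isn't established as the cause and not every laboratory agrees.

Check with a third diet containing 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Match it to the base at slurry pH 7.2, controlling both cations. Unless that diet also raises uptake, report only an effect of the NaH2PO4 diet.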